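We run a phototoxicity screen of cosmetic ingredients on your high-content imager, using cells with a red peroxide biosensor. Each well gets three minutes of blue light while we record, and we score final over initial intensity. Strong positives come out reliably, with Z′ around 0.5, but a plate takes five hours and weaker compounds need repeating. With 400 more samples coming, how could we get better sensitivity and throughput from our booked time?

The biggest gain would come from moving the exposure off the imager. Three minutes across 96 wells accounts for nearly all five hours, whereas a whole-plate LED array with quick reads before and after should take about 15 to 20 minutes.

First, though, check how much of your signal is peroxide. Blue light can bleach red sensors such as HyPerRed within minutes, so a weak positive may score 1 or less while peroxide rises. Some related sensors also brighten reversibly under blue light alone. How much either matters depends on your sensor and lamp.

1. Record vehicle and a weak positive during exposure and for several minutes afterward, alongside a peroxide-insensitive mutant (C199S for HyPerRed). If the mutant fades, divide each sensor ratio by the mutant's mean ratio at the same time and light dose, since peroxide may show only as less fading. An immediate jump in both that fades within seconds of darkness suggests photoswitching. If you see one, time your final read for after it fades, while the real response persists.
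2. Expose in HBSS with glucose, since riboflavin in medium generates background peroxide and pyruvate scavenges your signal.
3. Match the array to your current wavelength and dose, checking uniformity and heating. Then try half, double and four times that dose, choosing the best separation of weak positives from vehicle. Include the mutant at each dose, because stronger light can lower the raw ratio while making more peroxide.
4. Keep the delay between exposure and reading consistent, staggering by rows if the response decays quickly. Use one low-magnification field per well, subtract background, and normalize each ratio to illuminated vehicle wells.
5. Run three concentrations in duplicate, with a matched dark plate. Include compound-only wells to catch fluorescent ingredients, and track Z′ for a weak positive too.

Validate on about 20 known samples before starting the 400. At 80 sample wells per plate, that design needs 30 illuminated plates and their dark partners, or roughly 15 to 20 hours.

If you can't get an array, use your existing recordings to see whether the slope over the first 30 to 60 seconds, relative to vehicle and excluding any initial jump, separates compounds as well as the endpoint does.

A negative here won't exclude UVA or singlet oxygen phototoxicity, so use OECD TG 432 for safety conclusions.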